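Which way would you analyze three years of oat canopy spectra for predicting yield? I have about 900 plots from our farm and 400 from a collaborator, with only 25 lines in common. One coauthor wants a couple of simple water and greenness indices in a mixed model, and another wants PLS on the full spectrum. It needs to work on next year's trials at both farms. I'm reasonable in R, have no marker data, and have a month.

I'd make the indices in a mixed model the default, and adopt PLS only if it wins on trials it has never seen. PLS often fits better within a trial, but readily learns year, site and instrument differences that don't transfer.

Spend the first week putting both farms on a common wavelength grid, dropping noisy and atmospheric water bands, and matching growth stages, ideally heading to early grain fill. Center predictors and yield within each trial, since ranking is a more realistic goal than absolute yield. With one spectrometer per trial, this also removes any constant offset in the 970 nm water index, which different mirrors or gratings can cause despite white referencing. If you later need absolute values across instruments, scan the same plots simultaneously with both and correct to one scale.

In week two, fit NDRE and a 970 nm water index in lme4, with line and block within trial as random effects, and heading date if available. Run PLS on smoothed spectra with the pls package, choosing up to about 15 components using only the training trials.

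Use week three to leave out each year in turn, reporting predictive correlations separately for each farm. Then train on one farm and predict the other, with and without the 25 shared lines. Avoid random plot splits, which flatter both methods, and include NDVI alone as a baseline.

Agree on the rule with your coauthors beforehand, for example that PLS must improve correlation by 0.05 at both farms. If neither transfers, fit each farm separately. That leaves a week to freeze the model and settle a shared scanning protocol.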